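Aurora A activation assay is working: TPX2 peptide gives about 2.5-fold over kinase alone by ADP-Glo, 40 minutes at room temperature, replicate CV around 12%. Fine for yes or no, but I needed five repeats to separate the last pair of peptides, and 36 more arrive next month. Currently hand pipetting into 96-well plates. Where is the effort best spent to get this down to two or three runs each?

Put the effort into pipetting precision. Repeats scale with CV squared, so going from 12% to 8% turns five runs into two or three.

1. Use master mixes and an electronic multichannel, keep transfers at 5 µL or more, and start and stop in the same order.
2. Run scattered triplicates and normalise to a reference peptide on every plate, using single-use kinase aliquots.
3. Check that ATP conversion with TPX2 stays below about 20%. If it's higher, less kinase or time may widen your window.

First run one plate of identical reactions, plus some ADP-only wells to isolate detection noise. If that plate is tight, concentrate on day-to-day differences. Then screen all 36 twice and save further repeats for close calls that matter.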